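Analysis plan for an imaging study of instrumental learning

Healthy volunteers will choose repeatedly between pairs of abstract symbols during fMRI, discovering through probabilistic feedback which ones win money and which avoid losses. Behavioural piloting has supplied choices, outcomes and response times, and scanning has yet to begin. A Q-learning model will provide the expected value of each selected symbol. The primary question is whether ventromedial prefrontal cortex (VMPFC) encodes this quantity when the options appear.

The task will gain one measurement. Between each choice and its feedback, volunteers will rate the probability that they picked the better symbol, from 50% to 100%. Confidence climbs with chosen value (Qc) and also correlates with VMPFC activity, so a regression on Qc alone can credit value with a confidence signal. Speed and accuracy are inadequate substitutes for asking.

After confirming that the best-fitting learning model reproduces the learning curves, we will specify:

Cue response = b0 + b1 × z(Qc) + b2 × z(confidence).

Both modulators will attach to a single cue regressor covering all conditions, with serial orthogonalisation disabled. We will z-score within participant and run, making the coefficients comparable while preserving gain–loss differences. Responses, ratings and feedback will have their own regressors.

Within an independent VMPFC mask, we will test b1 and b2 against zero and compare them by paired t-test. Value coding beyond confidence will be claimed only if b1 remains significant. We will also report the predictors' correlation, since strong overlap reduces precision. A null b1 will not establish that value signals are absent.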